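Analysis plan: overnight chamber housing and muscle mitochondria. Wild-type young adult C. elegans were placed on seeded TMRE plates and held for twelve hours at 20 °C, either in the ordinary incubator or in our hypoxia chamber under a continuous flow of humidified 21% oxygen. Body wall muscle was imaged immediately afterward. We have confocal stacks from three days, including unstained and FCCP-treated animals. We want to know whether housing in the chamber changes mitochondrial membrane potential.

The outcome will be TMRE intensity over the whole mitochondrial mask. That measure can mislead after severe hypoxia, when mitochondria form protein aggregates that stain as puncta and can conceal depolarization. Such puncta have to be excluded and counted separately. Here the chamber supplied 21% oxygen, so both groups were normoxic, a condition in which these puncta are rare. The standard analysis applies, with no spot removal.

1. Confirm that laser power, gain and pixel size match between groups. Reject saturated stacks, and code the filenames so that the analyst cannot tell how each worm was housed.
2. Estimate a constant background from the matched unstained animals and subtract it from the images.
3. Select individual slices in which the muscle is in focus. Do not measure maximum projections, which favor the brightest pixels.
4. Segment muscle mitochondria with one permissive rule for both groups. Inspect the overlays to confirm that dim mitochondria are included and gut fluorescence is left out. This step needs the most care, because losing dim mitochondria would understate any fall in potential.
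5. Take the median of all masked pixels in each animal, giving one value per worm.
6. Divide each value by the average for the incubator group imaged on the same day.
7. Process the FCCP animals in the same way and confirm that their signal collapses. If it does not, resolve the staining problem before interpreting intensity as potential.
8. Estimate the difference between chamber and incubator worms with a confidence interval, treating day as a block. Plot every worm and show each day's result.

Provided dye exposure was equal and the FCCP control works, a lower signal in chamber animals will be read as a lower relative membrane potential.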